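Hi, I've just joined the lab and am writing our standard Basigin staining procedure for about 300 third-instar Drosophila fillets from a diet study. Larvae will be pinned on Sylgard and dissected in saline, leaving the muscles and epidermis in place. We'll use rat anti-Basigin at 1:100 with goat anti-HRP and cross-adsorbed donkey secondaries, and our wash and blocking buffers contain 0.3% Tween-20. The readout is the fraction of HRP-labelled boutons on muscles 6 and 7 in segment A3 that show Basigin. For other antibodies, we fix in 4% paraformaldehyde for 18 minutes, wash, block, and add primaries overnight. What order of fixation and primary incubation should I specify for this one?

Fixing before adding primary antibody works on larval fillets when the target stays in place, its epitope survives brief crosslinking, and the antibody can reach it. Basigin is a transmembrane protein concentrated at the neuromuscular junction, so paraformaldehyde should retain it well. Eighteen minutes at 4% is a moderate fixation, and nothing stated suggests that this antibody recognises only unfixed protein.

Access deserves a closer look because Tween-20 permeabilises less strongly than Triton X-100, and type I boutons are wrapped in folded muscle membrane. However, muscles 6 and 7 face the bath in an opened fillet, much of Basigin is extracellular, and an overnight incubation allows ample diffusion. The retained epidermis lies beneath these muscles and does not obstruct them.

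Applying antibody before fixation would be justified if the aim were to distinguish surface from internal protein. The readout asks only whether a bouton shows Basigin. Live incubation would therefore add no required information, while allowing antibody-induced clustering, internalisation and variable tissue deterioration across 300 preparations.

False positives could arise if the anti-rat secondary recognised goat anti-HRP, but distinct primary hosts and cross-adsorbed donkey secondaries already address this. Basigin occurs on both sides of the synapse, so overlap with HRP cannot establish a neuronal origin, but scoring bouton-associated signal does not require that distinction.

Specify fixation first, as for the lab's other antibodies. Dissect in saline, fix in 4% paraformaldehyde for 18 minutes, wash and block in the usual Tween-20 buffers, then incubate overnight at 4°C with rat anti-Basigin at 1:100 and goat anti-HRP. Wash and apply the donkey secondaries as usual. This order is very likely to work without modification.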